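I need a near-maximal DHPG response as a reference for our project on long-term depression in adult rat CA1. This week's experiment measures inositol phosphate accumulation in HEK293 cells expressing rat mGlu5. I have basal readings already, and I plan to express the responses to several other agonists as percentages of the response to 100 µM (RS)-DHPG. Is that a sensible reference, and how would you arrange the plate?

Keep 100 µM. It falls short when the goal is maximal synaptic depression in adult rat CA1 slices, where it gives about half the maximum and dorsal tissue needs around 1 mM. Your readout is receptor signalling in cultured cells, which 100 µM nearly saturates.

Put replicate vehicle and DHPG wells on every plate, and incubate them for the same time as the test agonists. Calculate each response as 100 × (test − vehicle) / (DHPG − vehicle), and report it as a percentage of the 100 µM DHPG reference.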